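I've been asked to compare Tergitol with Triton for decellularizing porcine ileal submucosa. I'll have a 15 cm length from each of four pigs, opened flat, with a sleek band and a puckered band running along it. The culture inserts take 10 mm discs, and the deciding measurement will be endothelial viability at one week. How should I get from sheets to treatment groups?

What catches my attention is that the material varies across its width. If my groups draw unequally on different parts of it, I'll measure that imbalance and call it chemistry. I remember that plasma dried on a separation strip gives more protein next to the red cells, though nobody knows why, so the scissors help decide the result.

My bands could do likewise. In pig jejunum, smooth tissue beats wrinkled by something like 40 points of day-7 viability, so a lengthwise split can make the poorer detergent win. Matching collagen, histology and residual DNA offer no protection. I can't assume that ileum behaves identically, but I suspect that the detergent given more of the sleek band would gain an advantage.

I'll photograph each sheet, divide it at the boundary, and record thickness and native DNA for both bands. Pieces of each will go to both detergents by random draw, and every disc will keep its pig and band label. Sleek against puckered under the same detergent will test my suspicion. For the decision itself, I'll use Tergitol minus Triton within each band, pig by pig.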